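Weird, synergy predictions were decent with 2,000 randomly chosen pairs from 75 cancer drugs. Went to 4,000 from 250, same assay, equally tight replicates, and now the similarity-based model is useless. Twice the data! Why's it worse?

Your coverage fell from 72% of 2,775 possible pairs to 13% of 31,125. The model compares drugs through partners tested with both, and with random pairs the fraction shared falls with the square of coverage. That overlap dropped from about 38 to four, so its similarities are mostly noise.

To confirm, thin the old data to about 650 pairs, which gives the same overlap, and refit. If predictions survive, suspect the added drugs instead: inactive compounds and unique mechanisms offer little to borrow from, so check errors by class. If predictions collapse, I would do this:

1. Refit with a regularized low-rank model, trying ranks 2 to 10 with a baseline term per drug. Add targets and single-agent responses as features, since these need no shared partners.
2. If that falls short, test every drug against the same 15 to 20 anchors, costing roughly 3,200 to 4,200 new pairs. Use your first screen to pick anchors with strong, varied synergies and different mechanisms.
3. Anchors guarantee overlap but may not improve predictions, so judge the result on withheld non-anchor pairs, checking that it finds strong synergies better than drug averages alone.

Run the anchors five at a time so you can stop when accuracy levels off. If that is too expensive, expand your original panel to 100 drugs, where about 1,500 more pairs at most would restore 70% coverage.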